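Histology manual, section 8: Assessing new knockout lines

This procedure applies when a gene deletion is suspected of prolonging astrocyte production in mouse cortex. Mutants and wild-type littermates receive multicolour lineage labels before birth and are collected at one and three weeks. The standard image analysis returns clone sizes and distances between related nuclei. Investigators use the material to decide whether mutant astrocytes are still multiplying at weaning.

1. Compare genotypes by the percentage of labelled astrocytes positive for Ki67 or a recent EdU pulse. This is the deciding measurement, because sister proximity reflects movement as well as division.
2. Identify sisters by a shared colour below 2% frequency within about 600 µm, to limit chance matches. Score those closer than a nuclear diameter, roughly 6 µm in 3D, as doublets.
3. Express cells in doublets as a percentage of labelled astrocytes per mouse. Anticipate about 20% in controls at both ages. Separation wanes alongside proliferation, so abundant doublets at weaning do not establish prolonged production.
4. If genotypes differ in doublets, measure spacing between EdU-positive sisters 24 and 48 hours after dosing during the first week. A mutation that merely hinders movement could raise the count, while one that boosts both movement and division could leave it unchanged.
5. File doublet results under spatial organisation. Confirm the baseline in your own controls, because it has limited support, depends on the cutoff and may not hold in mutants.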